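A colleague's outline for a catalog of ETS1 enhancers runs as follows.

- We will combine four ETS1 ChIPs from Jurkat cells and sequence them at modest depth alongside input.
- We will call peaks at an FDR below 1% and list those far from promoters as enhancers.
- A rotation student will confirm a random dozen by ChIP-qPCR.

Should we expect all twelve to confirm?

Expect several failures. About a quarter of significant ETS1 peaks in such data lie outside a primary T cell DNase map. Nearly all of those are distal, and they largely fail qPCR. They are probably mostly false calls, though a stricter score cutoff might remove them too.

Replace the random dozen with about ten distal peaks outside the map, spanning their scores, and ten score-matched distal peaks inside it. Test them in two fresh ChIPs, requiring mean input-normalized enrichment at least twofold over two negative regions' mean. If only inside peaks pass, catalog only peaks overlapping the map.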